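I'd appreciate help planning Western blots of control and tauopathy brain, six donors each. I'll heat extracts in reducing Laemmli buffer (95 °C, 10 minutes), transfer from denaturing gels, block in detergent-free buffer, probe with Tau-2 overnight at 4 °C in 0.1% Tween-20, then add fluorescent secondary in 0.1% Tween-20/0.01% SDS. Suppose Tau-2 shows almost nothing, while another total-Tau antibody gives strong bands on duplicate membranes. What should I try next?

Tau-2 was raised against bovine Tau and recognises an N-terminal region where the human sequence differs. Its binding to human Tau is weaker and depends on the local shape of that region. Boiling in SDS does not make shape irrelevant, because short stretches can refold on the membrane once the SDS has washed out. Detergent in the probing buffers can then disturb that structure or weaken an already marginal interaction.

Strong bands with the other antibody would show that Tau was extracted and transferred, pointing to Tau-2 binding as the failure. Tween-20 at 0.1% is harmless for most antibodies, but it is a credible cause with this one. Your detergent-free block offers no protection, since Tween is present throughout the primary incubation, and the SDS in the secondary could remove weakly bound antibody.

I would next repeat the probing with no detergent in the primary, secondary or washes. Run identical strips side by side under your original conditions, with Tween alone, and without detergent, keeping antibody concentrations and scan settings the same. Include control and tauopathy extracts, bovine Tau as a positive control, and a secondary-only strip. Extra washes will help with background.

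If bands appear without detergent, use that condition for all twelve donors. If only bovine Tau appears, poor recognition of human Tau is the likelier cause. If even that stays blank, check the Tau-2 stock and its secondary.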